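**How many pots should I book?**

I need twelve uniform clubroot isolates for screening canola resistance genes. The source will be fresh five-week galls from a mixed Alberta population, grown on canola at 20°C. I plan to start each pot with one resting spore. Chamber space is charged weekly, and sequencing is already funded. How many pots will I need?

**Best answer**

Your budget rests on the assumption that a uniform line needs a solitary founder. Lone propagules often fail, while a group that multiplied in one compartment can offer many chances of infection with little added variety.

Single clubroot spores typically take in under 15% of attempts, so you would book over eighty pots. A root cell holds thousands, probably mostly of one genotype.

Start from those instead, and book about eighteen pots. Isolates from one intact, washed cell are usually nearly pure, and roughly 80% or more establish. Digest the galls, rinse each chosen cell free of loose spores, vortex it gently with beads in 100 µL of water, and inoculate three six-day-old seedlings in one pot. Harvest after five weeks, sequence at 40× or more, and screen with those showing about 1% mixed SNP calls or less.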